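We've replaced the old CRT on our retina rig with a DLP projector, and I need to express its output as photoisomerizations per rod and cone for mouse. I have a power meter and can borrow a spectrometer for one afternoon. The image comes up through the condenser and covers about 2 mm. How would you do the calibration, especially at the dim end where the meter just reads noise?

Calibrate at high brightness, then reach dim levels with neutral density filters, so you never have to measure near the noise floor.

Warm up the projector, disable automatic brightness features, and fix the condenser settings. At the retinal plane, measure the power in a patch of known area that fits inside the sensor, one colour at a time. Also measure the gamma curve and black level, since projector black can drive rods strongly.

Use the spectrometer afternoon to record each colour, alone and through each filter, because filters are rarely neutral. Check that the instrument has an irradiance calibration. Multiply individual transmissions for stacks, and shield against stray light.

Scale each spectrum to the measured power, allowing for the meter's wavelength sensitivity, then divide by area and photon energy (hc/λ). Weight by Govardovskii templates peaking at 498 nm for rods, 508 nm for M opsin and 360 nm for S opsin. Integrate and multiply by the collecting area, about 0.5 µm² for rods and 0.2 µm² for cones. As a check, 1 nW at 500 nm over a 2 mm diameter disc gives roughly 400 isomerizations per rod per second.

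Report M and S rates separately. A standard DLP barely excites S opsin, so add a UV LED if you need to drive ventral cones well.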